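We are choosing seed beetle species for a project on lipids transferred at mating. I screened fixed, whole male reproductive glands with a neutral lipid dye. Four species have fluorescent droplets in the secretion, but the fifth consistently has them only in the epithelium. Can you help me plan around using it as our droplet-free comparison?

Calling that beetle droplet-free could build your project on a false negative. Epithelial staining shows that dye reached the wall, but this species' wall may not let it through. Treat its status as unknown.

First cut glands open and stain again, imaging near the cut after verifying that the contents stayed inside. Open a positive species too, to check that droplets survive. If luminal droplets now stain, choose another comparison. Accept this one only if the exposed secretion stays negative with two chemically different dyes and label-free imaging reveals no matching droplets.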